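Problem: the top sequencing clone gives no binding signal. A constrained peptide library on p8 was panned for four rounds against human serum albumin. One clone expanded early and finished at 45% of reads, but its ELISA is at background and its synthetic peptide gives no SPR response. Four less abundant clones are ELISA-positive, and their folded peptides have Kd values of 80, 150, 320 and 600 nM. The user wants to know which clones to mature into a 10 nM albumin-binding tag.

Choose among the confirmed binders and set the abundant clone aside.

A dominant clone that fails both assays deserves extra work when all the available hits bind at tens of micromolar or worse. The assays are then operating near their limits, and avidity on p8 can enrich a useful parent that neither can detect. Here, four peptides already bind at nanomolar concentrations. The negative clone might grow quickly or bind very weakly, but you do not need to settle that to obtain a good parent. Competition tests, mapping and extra p8 libraries for it are unlikely to repay the effort.

Proceed with ordinary maturation.

1. Take the 80 and 150 nM clones forward, after checking that they bind albumin and give no signal on the blocking agent alone. Use an albumin-free blocker. Keep the other two as reserves.
2. Transfer the parents to monovalent p3 display and confirm ELISA signals above twice background. Monovalent display reduces avidity, allowing selection to distinguish tighter binders. If a parent fails, check its display or substitute a reserve.
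3. Softly randomize the binding loops with 70:10:10:10 nucleotide mixtures, in which the parental base makes up 70%. Expect about 50% mutation per residue. Keep the cysteines fixed to preserve the scaffold.
4. Pan with decreasing albumin concentrations and more stringent washing. Include a control without target so that you can recognize background recovery.
5. Sequence early and late rounds, and screen enriched descendants by ELISA.
6. Synthesize and fold several descendants, then measure them by SPR beside their parent. Similar ELISA signals can come from peptides with very different Kd values, so use SPR to judge progress toward 10 nM.

Archive the abundant clone as enriched with binding unconfirmed, since its negative assays do not establish why it spread.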